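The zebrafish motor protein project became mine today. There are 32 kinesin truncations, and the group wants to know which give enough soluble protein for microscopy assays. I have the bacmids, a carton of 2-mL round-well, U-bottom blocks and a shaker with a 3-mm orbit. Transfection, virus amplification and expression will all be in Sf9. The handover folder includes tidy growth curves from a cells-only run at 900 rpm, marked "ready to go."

Those curves describe the cells before they meet virus. Afterward they will swell, and settling speed goes as diameter squared: 1.25² is about 1.6 for a cell that grows a quarter wider. If I inherit 900 rpm, I risk sediment during amplification, uneven stocks, and discarding a good truncation as a poor expresser. Avoiding Hi5 does not spare me this.

So I will use 1,200 rpm from transfection to harvest, and resist turning it down when the cells start looking fragile. I will amplify in 1.0 mL and express in 0.5 mL, with breathable seals, 27 °C, roughly 70% humidity and four days at most per step.

Since only one lab's optimization stands behind that number, I want spare infected wells at both volumes. When the cells are visibly enlarged, I will stop the shaker, look straight away for deposits, and count the upper liquid before and after mixing. A rise means they were settling. I will also check viability and seal wetting, and carry flask controls for titer and yield before judging any construct.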